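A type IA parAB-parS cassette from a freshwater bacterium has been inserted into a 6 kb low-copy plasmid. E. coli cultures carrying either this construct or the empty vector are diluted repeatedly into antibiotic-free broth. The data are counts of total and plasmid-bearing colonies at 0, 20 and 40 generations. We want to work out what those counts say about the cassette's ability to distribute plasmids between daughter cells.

Let R be plasmid-bearing colonies divided by all colonies on nonselective plates. With constant loss probability p per generation and equal growth rates, R(g) = R(0) × (1 − p)^g.

Partition lowers p. However, ParB also spreads outward from parS and can silence replication genes, which raises p. Counts reveal only the net effect, so unchanged retention cannot establish that partition is absent.

Isolating partition therefore requires confining ParB. Terminators stop transcription but not spreading, and ParB can cross kilobases of spacer. A tightly bound protein offers a barrier, so place one symmetric, high-affinity lac operator at each end of the complete cassette, with all replication, selection and reporter functions outside.

An operator obstructs only while occupied. It follows that you must supply abundant LacI from lacIq on the plasmid and omit inducers. That supply can decide whether a small minority or a majority retains plasmid at generation 20.

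Finally, compare cassette and empty vectors, each with and without lacIq, in triplicate, and measure copy number by qPCR. Stabilization requiring lacIq supports this model, although the mechanism remains inferred and little tested.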